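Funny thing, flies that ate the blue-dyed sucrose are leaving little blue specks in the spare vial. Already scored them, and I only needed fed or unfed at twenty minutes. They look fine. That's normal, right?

Yes, that's normal. The specks are droppings, and perhaps a little regurgitated sucrose, because the dye passes through the gut largely unabsorbed. Your twenty-minute scores stand, and there's nothing to redo. Just use a fresh vial for the next batch, so unfed flies can't pick up any blue.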